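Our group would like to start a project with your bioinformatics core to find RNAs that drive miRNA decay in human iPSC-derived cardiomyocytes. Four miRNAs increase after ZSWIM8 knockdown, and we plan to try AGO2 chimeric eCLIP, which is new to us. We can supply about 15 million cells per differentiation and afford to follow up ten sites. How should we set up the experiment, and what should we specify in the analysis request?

I would run chimeric eCLIP on ZSWIM8 knockdown and control cardiomyocytes from three independent differentiations. Knockdown should preserve the complexes that triggers normally destroy, making their chimeras easier to catch.

First, confirm by small RNA sequencing that your four miRNAs rise without their passenger strands, since a parallel rise suggests increased production. Then split each differentiation into roughly 7 million cells per condition, keeping the remainder for RNA sequencing and knockdown checks. Crosslink on ice at 254 nm, typically 400 mJ/cm², and freeze the pellets.

That input is modest, so pilot one pair with size-matched inputs and a control lacking the chimeric ligation. Aim for about 50 million reads per IP, long enough to span both fragments. Chimeras usually make up a few percent or less, so I would use probe enrichment for your four miRNAs. If complexity is poor, pool differentiations, because deeper sequencing will only add duplicates.

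In the request, give us the miRNA names, sample pairing, adapter and UMI layout, and ask for:

- Deduplicated chimera counts per site and replicate, including noncoding RNAs, with ambiguous miRNA family assignments flagged. Avoid high count cutoffs, since chimeras show binding and most come from ordinary targets.
- Each site's share of that miRNA's chimeras in both conditions, since increased miRNA abundance alone raises counts.
- Predicted duplexes, extending peaks about 10 nucleotides upstream. Keep UTR or noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, and at least six consecutive pairs in the miRNA's last 13 nucleotides. Require positive vertebrate phyloP conservation scores for both paired segments.
- A ranking by binding energy of the miRNA's 3′ region alone, most negative first, since that pairing usually drives decay.
- Transcript abundance and any matches to known triggers.
- miRNA tailing and trimming from the small RNA data, as supporting evidence.

This ranking may not beat counts in every system, so check where known triggers, such as CYRANO for miR-7, fall under each.

Spend your ten follow-ups on the best two or three sites per miRNA. Steric blocking oligos or CRISPRi make a quick screen, while editing the endogenous site gives the strongest proof. A true hit raises the mature miRNA without its passenger, with little further effect after ZSWIM8 loss unless another trigger contributes. If nothing validates, relax the filters, as some triggers pair less extensively.

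If chimeras stay sparse, ranking expressed sites by pairing and conservation is a workable fallback. Practise on a spare cell line before committing cardiomyocytes.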